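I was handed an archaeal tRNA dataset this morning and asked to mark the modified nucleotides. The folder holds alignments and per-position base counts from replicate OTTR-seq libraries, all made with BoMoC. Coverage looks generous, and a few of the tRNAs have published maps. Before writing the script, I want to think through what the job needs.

These mismatches come from two sources: the enzyme stumbling over modifications, and background error at ordinary bases. That background varies by site and runs higher at G and C, often beyond 5%. Since the tRNAs are GC-rich, my instinct to accept everything over 5% would fill the list with false calls.

Could statistics rescue that? Even if I compare G only with G, enough reads will make a somewhat noisy G significant. Replicates will simply repeat its error. So my main decision is to set the rate requirement by base: **over 10% for G or C, over 5% for A or U.**

For the script, I'll split off precursor reads first, then divide non-reference counts k by coverage n at every mature position. Each base's 75th-percentile rate becomes its background t. I'll compute p = BetaCDF(t; k + 1, n − k + 1) and apply Benjamini–Hochberg. A site earns high confidence only if its adjusted p is under 0.05 and it clears its rate requirement. Other significant sites go on a moderate-confidence sheet, where I expect both errors and real but faint modifications.

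Next I'll use the published maps to learn which shadows recur near strong modifications or in short repeats, and strip those out. I mustn't delete neighbors automatically, since m¹I57 and m¹A58 can coexist.

How far do I trust the cutoffs? They are starting values without a measured error rate, so I'll draw log-scale rate plots by base, coloring known modifications separately. If plenty of background sits over a line, I'll move it up. I should also recover this organism's established strong signals. For borderline sites, I can compare the mix of wrong bases with the known modification in a relative.

In my report, I'll call hits at 6 and 26 just "modified G" and explain that I mostly cannot see pseudouridine, dihydrouridine or ribose methylation.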